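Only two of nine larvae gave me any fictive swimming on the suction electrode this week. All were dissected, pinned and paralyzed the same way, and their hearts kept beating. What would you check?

My first suspect is electrode placement and seal, followed by lingering tricaine and poor prep health. A heartbeat is weak reassurance, because it can continue after the cord has stopped working.

On the next fish, dim the light or touch the head while recording, and check these in order:

1. Place a 20 to 50 µm tip on a cleanly skinned cleft between midbody myotomes and apply gentle suction. Allow a few minutes for the signal to grow, and try three clefts before giving up.
2. Wash out tricaine for at least 10 to 15 minutes, since it silences the nerves.
3. Look for brisk tail blood flow and clear muscle. If either is poor, skin more gently and keep pins in the notochord, away from the cord and aorta.
4. Make fresh saline, about pH 7.8 and 290 mOsm. If you use curare, try alpha-bungarotoxin, as curare can also act centrally.
5. Use 4 to 6 dpf larvae that swam well beforehand, with the bath at 24 to 28 °C.

If stimulation evokes swimming, your recording works and the fish is simply quiet. Otherwise, add 50 to 100 µM NMDA. Bursting then points to weak descending drive or damage above the recording site. Continued silence suggests the electrode or the cord itself, so try a new pipette on a minimally dissected sibling.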